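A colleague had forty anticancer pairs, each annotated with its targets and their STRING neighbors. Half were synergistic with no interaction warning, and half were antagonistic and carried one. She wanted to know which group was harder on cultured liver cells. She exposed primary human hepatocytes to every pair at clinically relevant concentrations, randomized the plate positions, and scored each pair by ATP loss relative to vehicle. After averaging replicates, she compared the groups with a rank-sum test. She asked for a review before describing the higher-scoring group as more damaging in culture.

Scores like these arise when treated cells die or lose metabolic capacity, leaving less ATP in the well. A larger loss therefore reflects something the drugs did to the cells.

I checked where the scores came from because this same grouping can mislead when toxicity is inferred from network distance. Synergistic, unflagged pairs tend to have targets nearer to toxicity genes and disease genes alike, so a short path is no evidence of danger. In that setting I would ask for network propagation and enrichment, which tell the signals apart better, except for cardiac and neural toxicity.

Her network annotations never enter the score, so her analysis can stand. She should keep one averaged value per pair, use a two-sided rank-sum test, and report the difference between groups with a confidence interval. If one drug recurs in many pairs, she should check that omitting those pairs preserves the conclusion. Provided the difference holds, she can describe the group with greater ATP loss as more damaging to hepatocytes at these concentrations.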